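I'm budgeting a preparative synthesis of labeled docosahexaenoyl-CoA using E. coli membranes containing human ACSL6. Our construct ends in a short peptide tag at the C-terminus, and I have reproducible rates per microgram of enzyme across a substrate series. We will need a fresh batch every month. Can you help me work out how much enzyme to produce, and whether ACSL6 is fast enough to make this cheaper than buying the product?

Most people would divide the required production rate by their measured specific activity. That could greatly inflate your budget, because C-terminally tagged ACSL6 can be roughly ten times less active than N-terminally tagged enzyme while still giving reproducible rates.

First move the tag to the N-terminus and restore the native ending. Laboratories disagree about the penalty, so compare old, new and untagged constructs, expressed separately and quantified with one anti-ACSL6 antibody. Then size production from your chosen construct's background-corrected activity. Literature rates cannot settle this if they also came from C-tagged protein.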